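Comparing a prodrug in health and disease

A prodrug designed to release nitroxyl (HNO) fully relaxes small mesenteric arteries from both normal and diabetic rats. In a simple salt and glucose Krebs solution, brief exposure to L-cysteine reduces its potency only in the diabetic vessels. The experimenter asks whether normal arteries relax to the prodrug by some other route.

Such a pattern can arise from the buffer alone. When no chelator is present, 3 mM cysteine added minutes beforehand may inhibit a genuine HNO donor in diabetic arteries yet miss it in normal ones, so superimposed curves reveal nothing about the mediator. Adding EDTA corrects this failure. Use about 26 µM throughout, and retest both groups with and without cysteine, including Angeli's salt as the positive control in each. Once that control is inhibited, a prodrug curve that moves rightward or plateaus lower suggests HNO, without establishing it.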